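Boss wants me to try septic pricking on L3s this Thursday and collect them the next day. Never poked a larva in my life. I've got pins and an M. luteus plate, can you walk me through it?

The main trick is to prick them under mineral oil and barely go in. Larvae are pressurized, and oil helps keep in the gut and fat body, which often burst out in buffer. Practise on 20 spares before Thursday and check next-day survival.

1. On Tuesday or early Wednesday, start a colony in 5 ml LB, shaking at 30°C. On Thursday, spin it down and resuspend in PBS. Try an OD600 of 10, though M. luteus may need a different dose. Fresh colonies scraped off the plate also work for a pilot.
2. Pick early, feeding L3s from the food, since wanderers will pupate by Friday. Take about 30 per group to collect 20.
3. Mount your finest pin, ideally a 0.1 mm minutien or sharpened tungsten, clean it with ethanol and let it dry.
4. Rinse batches of ten, dip them briefly in the bacteria and move them into 50 µl of oil on stacked parafilm.
5. Steady the larva with a brush and prick its side near the tail (A7 or A8), avoiding the dorsal midline. A little clear fluid is fine, but discard any with white tissue bulging out.
6. Keep them in the oil on ice for ten minutes, then transfer to soft, moist food at 25°C.
7. On Friday, count survivors and collect moving larvae with a small black scab. Aim for 80% survival. If it's much lower, check that oil covers the site, then go shallower.

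Include unpricked and sterile pricked controls, done first with clean oil, a separate pin and the same chilling. For RNA, freeze pools of five to ten and check Drosomycin. Wounding alone also induces it, so confirm infection by comparing M. luteus 16S rRNA with the controls.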